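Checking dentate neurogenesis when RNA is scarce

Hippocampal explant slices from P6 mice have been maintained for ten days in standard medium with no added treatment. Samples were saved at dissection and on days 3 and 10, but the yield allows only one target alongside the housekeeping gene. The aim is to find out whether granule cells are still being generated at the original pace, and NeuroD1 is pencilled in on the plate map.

Spend the RNA on DCX. Despite its stage specificity in vivo, NeuroD1 can give a flat two-week trace in cultures whose granule cell output is down about 90%.

Take ΔCt as DCX Ct minus housekeeping Ct, then compute 100 × 2^−(ΔCt − mean dissection-day ΔCt). A typical course is roughly 50% on day 3 and 20–30% later. Hes5 behaves similarly if more RNA becomes available. Read this as evidence of decline, because the pace of production drops further. These ranges are not widely established, so verify them by counting BrdU/Prox1 cells in parallel cultures.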